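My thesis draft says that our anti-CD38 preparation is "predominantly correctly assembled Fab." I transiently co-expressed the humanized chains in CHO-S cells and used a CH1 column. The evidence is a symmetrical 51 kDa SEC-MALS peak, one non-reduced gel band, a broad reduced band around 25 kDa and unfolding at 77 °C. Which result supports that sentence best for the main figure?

None of them establishes it. Even with light chain available, certain humanized Fd (VH-CH1) chains bypass BiP retention and emerge as stable, disulfide-linked homodimers. These share Fab's resin binding, size, gel pattern and melting temperature.

Your figure needs non-reduced intact LC-MS, marked with the predicted Fd–light, Fd–Fd and light–light masses, allowing for modifications and subtracting 2 Da per disulfide. If Fd–Fd is the only contaminant, its fraction is (R−1)/(R+1), where R is the calibrated molar Fd:light ratio. Meanwhile, write "consistent with Fab, Fd homodimer or a mixture."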